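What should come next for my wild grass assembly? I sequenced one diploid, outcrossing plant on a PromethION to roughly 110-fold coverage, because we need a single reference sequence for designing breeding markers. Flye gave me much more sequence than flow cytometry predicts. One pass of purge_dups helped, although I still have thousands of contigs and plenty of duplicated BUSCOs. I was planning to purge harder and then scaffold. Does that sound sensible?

Use the flagged haplotigs, your redundant allelic contigs, to remove reads, then rerun Flye from scratch. Purging and scaffolding reuse pieces broken by competing alleles, whereas reassembly can rebuild those stretches. Map with LAST and last-split against primary contigs and haplotigs together, excluding only reads placed on haplotigs. Keep going, recalibrating coverage thresholds each time, until purge_dups detects none. Pick the best compromise between contiguity and BUSCO duplication among rounds that retain completeness; an intermediate one may win. Support comes only from tunicates, so check that you beat your current assembly.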